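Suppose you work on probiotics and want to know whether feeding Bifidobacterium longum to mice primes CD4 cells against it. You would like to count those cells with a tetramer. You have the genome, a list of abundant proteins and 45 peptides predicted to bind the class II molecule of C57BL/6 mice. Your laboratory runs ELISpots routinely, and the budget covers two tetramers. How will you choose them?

Most people would inject the bacterium and test the peptides on the resulting T cells. But a bacterium offers a great many epitopes, and the response probably spreads thinly among them. If one cell in 100,000 recognizes your peptide, half a million cells give just five spots. You could discard a perfectly useful epitope.

So turn the experiment around. Immunize with peptides to make those cells plentiful, then ask whether they recognize whole killed bacteria.

Begin by favoring abundant surface or secreted proteins. Move cleaved signal peptides and candidates with a strong second binding register down the list. Inject pools of nine subcutaneously, using 100 µg of each peptide with 25 µg LPS in incomplete Freund's adjuvant. Give control mice adjuvant alone.

Twelve days later, purify CD4 cells from spleen and draining nodes. Each well receives 500,000, plus 300,000 irradiated naive splenocytes. Recall separately with subpools of three peptides at 25 µg/mL, killed bacteria, no antigen, irrelevant peptide and ConA. Titrate the bacteria around 10⁸ for the best separation from controls. Develop for IFN-γ at about 46 hours, since IL-17A alone can miss candidates. Immunize new mice with promising subpools, remembering that bacterial recall cannot tell pool members apart.

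Now comes the decision that matters. Subtract no-antigen counts, and require both peptide and bacterial responses to beat those of adjuvant-only mice. Even an enormous peptide response tells you nothing about whether presenting cells can produce that epitope from the organism.

Finally, make your two tetramers, feed the bacterium and magnetically enrich binders from mesenteric nodes. You want more CD44-high CD4 binders than in sham-fed mice, and almost no CD8 staining. Be prepared for a tetramer to fail. The approach rests on one bacterial species in one mouse strain, and only this staining shows that feeding primes your cells.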